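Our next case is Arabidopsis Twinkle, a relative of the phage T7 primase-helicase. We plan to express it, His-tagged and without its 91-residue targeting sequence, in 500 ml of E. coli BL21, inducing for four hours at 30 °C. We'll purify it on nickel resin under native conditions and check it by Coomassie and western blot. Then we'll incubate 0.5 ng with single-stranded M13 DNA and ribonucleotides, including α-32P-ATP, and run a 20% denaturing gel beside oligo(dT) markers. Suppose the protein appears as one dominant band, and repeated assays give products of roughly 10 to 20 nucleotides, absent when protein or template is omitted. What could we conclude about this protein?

Short labelled products that require both protein and single-stranded DNA are what a primase should make. Template dependence argues against free nucleotide artefacts or tailing of co-purified RNA, but omitting the protein also omits its contaminants, so the main question is whether a host enzyme could be responsible.

The candidates are E. coli DnaG and RNA polymerase, and a dominant Coomassie band excludes neither. The amounts matter, though. Your 0.5 ng is roughly 7 fmol of Twinkle, so a contaminant at a few percent would supply only about 10 to 25 pg, a few tenths of a femtomole at most. DnaG is slow, binds templates weakly and works poorly without DnaB, so that trace is unlikely to give a clear signal. RNA polymerase can initiate on M13, but it would be scarcer still in molar terms, and on DNA without single-strand binding protein I would expect longer, heterogeneous transcripts too. Twinkle, with its T7-like primase domain, is much the likelier source.

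The markers impose a smaller limit. RNA with a 5′ triphosphate migrates differently from oligo(dT), so the lengths could be off by a few nucleotides, which would not alter the interpretation.

You could reasonably conclude that the results support Twinkle being a primase in vitro, making RNA of roughly 10 to 20 nucleotides on single-stranded DNA without its targeting sequence. Loss of activity in an identically purified primase active-site mutant would make that attribution firm. This assay does not establish helicase activity, extension of the products by a DNA polymerase, or a priming role in the organelles.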